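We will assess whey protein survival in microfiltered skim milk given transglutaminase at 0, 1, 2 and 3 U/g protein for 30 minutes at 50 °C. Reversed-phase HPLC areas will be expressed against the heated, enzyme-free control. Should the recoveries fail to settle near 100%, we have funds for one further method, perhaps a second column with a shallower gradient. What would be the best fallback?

Review: Both columns would identify a protein solely by how it travels through a mixture containing altered forms. Quite different molecules can travel alike, and their signals then add. Fluorescently tagged SOD1 enzyme, although heavier, can run so near a mouse cell's own SOD1 on native gels that it is credited with the host's activity.

Here the borrowed signal probably comes from cross-linked products beneath the whey peaks. A second HPLC method can shift individual areas either way, and choosing whichever gives 100% might merely select the conditions where overlap cancels loss.

Whey peaks in treated milk can grow as monomers vanish, so even perfect recovery would not demonstrate intactness. Spend the funds on non-reducing SDS-PAGE, whatever the first results. Run the whole series on a 4–20% gel beside unheated milk and protein standards. Read dose-dependent fading of whey bands as modification, and quantify it by calibrated densitometry.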